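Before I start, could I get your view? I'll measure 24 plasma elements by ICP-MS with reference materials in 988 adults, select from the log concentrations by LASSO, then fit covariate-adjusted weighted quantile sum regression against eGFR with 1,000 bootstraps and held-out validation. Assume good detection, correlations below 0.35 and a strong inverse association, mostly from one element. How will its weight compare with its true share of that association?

Weighted quantile sum regression converts each element into quantile scores, combines them using non-negative weights that sum to one, and averages those weights over the bootstrap fits. A weight therefore estimates an element's share of the association in the chosen direction, per quantile step.

Could correlation let other elements take the credit? That happens when they are nearly interchangeable, but correlations below 0.35 mean that any pair shares at most about 12% of its variance. With several hundred people in the training set and a strong signal, both LASSO and the weighting should pick out the main element readily.

Since weights cannot fall below zero, noise will give minor elements a little weight at its expense, though removing most irrelevant ones by LASSO limits that. I would do the selection within the training set so that the validation stays independent.

So I expect its weight to be clearly the largest and reasonably close to its true share, perhaps slightly below it.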